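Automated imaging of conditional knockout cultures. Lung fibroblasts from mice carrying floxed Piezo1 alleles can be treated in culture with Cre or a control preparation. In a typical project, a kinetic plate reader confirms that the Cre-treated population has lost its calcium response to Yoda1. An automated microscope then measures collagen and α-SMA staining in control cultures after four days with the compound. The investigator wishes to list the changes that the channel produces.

Both genotypes must be imaged, because brief calcium recordings cannot exclude slower actions elsewhere. Deletion often abolishes four-day effects, yet protein responses sometimes partly remain. Outcomes are inconsistent across laboratories and need local verification.

Include time-matched vehicles and at least three independent preparations. For each stain, estimate log(treated/vehicle) after deletion divided by log(treated/vehicle) in controls, with its uncertainty. Provided controls respond strongly, zero signifies complete dependence and one signifies none. Assign only the eliminated portion to PIEZO1. Since some cells escape recombination, validated null clones are needed before declaring the rest off-target.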